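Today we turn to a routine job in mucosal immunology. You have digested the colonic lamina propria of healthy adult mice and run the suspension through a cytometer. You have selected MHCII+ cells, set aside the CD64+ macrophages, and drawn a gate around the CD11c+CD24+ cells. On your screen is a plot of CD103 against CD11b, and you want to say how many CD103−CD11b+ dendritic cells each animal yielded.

If you simply read off that quadrant, you will overcount. The colon has macrophages that carry all your positive markers and lack CD64. Would F4/80, CD88 or CX3CR1 catch them? No, they lack those too.

They do express CD14, so you may be tempted to throw out everything CD14+. That costs you about 30% of the quadrant, and part of what you lose is a real dendritic cell subset that induces Th17 cells.

So ask two questions of every cell, by plotting CD14 against CD26. Cells with CD26 alone are conventional dendritic cells. Cells with both are colon-specific dendritic cells. Cells with CD14 alone are the atypical macrophages. Place your boundaries using staining controls, with CD103+ dendritic cells marking CD26 alone and ordinary macrophages marking CD14 alone. Then, mouse by mouse, multiply the quadrant count by the fraction in the two CD26+ gates.

This picture comes from one laboratory, and inflamed and human tissues remain untested. You can check it by sorting: the macrophages should be vacuolated and eat zymosan readily.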